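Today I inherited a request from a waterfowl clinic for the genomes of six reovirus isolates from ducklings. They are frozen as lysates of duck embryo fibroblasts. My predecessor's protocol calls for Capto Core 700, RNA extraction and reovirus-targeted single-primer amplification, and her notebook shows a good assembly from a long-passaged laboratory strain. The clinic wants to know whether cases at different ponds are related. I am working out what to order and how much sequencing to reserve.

That passaged strain may flatter the protocol. In chicken cells, field isolates prepared this way give roughly 1–5% viral reads because host RNA persists, whereas adding rRNA depletion usually gives over half. I should order DNA probes matching duck 18S, 28S and mitochondrial RNAs. After resin and extraction, I will hybridize them, use RNase H and then DNase I, and bead-clean before reverse transcription. Those percentages are unverified for duck cells, so I will map a pilot of the clinic's isolates to duck and virus before reserving reads.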